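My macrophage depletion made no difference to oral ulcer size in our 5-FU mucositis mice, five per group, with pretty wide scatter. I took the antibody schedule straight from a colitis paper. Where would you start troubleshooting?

I'd first check whether macrophages were actually depleted in the oral mucosa, because a schedule that clears the colon may not clear the tongue. In the Candida-infected tongue, a few days of anti-CSF1R can remove langerin-positive dendritic cells while largely sparing macrophage-like cells, though this may differ after 5-FU. Stain any saved tissue for F4/80 or Iba1, plus langerin to count the two separately, comparing treated and control mice at and away from the ulcer.

- If macrophages remain, pilot the schedule in about three mice per condition, with colon as a positive control. Assuming you used anti-CSF1R, a common starting point is 400 to 500 µg intraperitoneally three times weekly, beginning one to two weeks before 5-FU and continuing throughout. Count cells without relying on CD115, which the antibody can mask. PLX5622 chow is a fallback. With either, an effect on ulcers could also reflect loss of langerin-positive cells.
- If macrophages persist mainly in ulcers, suspect recruited monocytes, which CSF1R blockade largely spares. Ccr2-deficient mice can test their contribution.
- If depletion worked, the scatter could easily hide an effect. Five per group only reliably detects a difference of about two standard deviations, whereas one standard deviation takes about 17. Standardize the injury, randomize within cages and measure toluidine blue-stained area blind.
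- If you measured only one day, add a healing time point, since macrophages can both worsen injury and support repair.

Include 5-FU alone in the pilot, because it suppresses monocytes and may leave little to deplete. With confirmed depletion and adequate numbers, no difference may be the real answer.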